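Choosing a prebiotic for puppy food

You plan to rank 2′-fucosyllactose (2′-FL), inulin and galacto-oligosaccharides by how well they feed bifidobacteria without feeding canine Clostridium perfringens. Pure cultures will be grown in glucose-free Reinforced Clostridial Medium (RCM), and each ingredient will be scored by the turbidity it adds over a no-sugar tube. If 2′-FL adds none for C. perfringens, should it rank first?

**Problem.** The apparent selectivity could be false. C. perfringens stops growing early in RCM and uses little 2′-FL, yet the same strains consume it in yeast-Casitone (YC) medium. RCM alone could therefore favor an ingredient that feeds the organism you hope to exclude.

**What to do.**

1. Make YC by leaving the fatty acids and customary sugars out of YCFA medium. Culture each apparent non-user anaerobically for 48 h with 1% (about 20 mM) 2′-FL and without it. Add uninoculated tubes and an established 2′-FL user.

2. Find out what remains in the broth. One option is to run supernatants on a thin-layer chromatography plate next to 2′-FL, lactose and fucose.

3. Count a strain as using 2′-FL in YC if the sugar diminishes and growth or organic acids surpass the sugar-free culture. Enter anything else as "use not detected" under those conditions, noting cleavage that leaves both lactose and fucose uneaten. Negatives count only if the established user consumed the sugar.

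4. Give inulin and galacto-oligosaccharides a second medium and a suitable depletion assay too. The RCM effect has not been demonstrated for them, and this will show whether it affects your comparison.

**If a strain with a GH95 fucosidase gene stays negative.** Before making more broths, confirm that the gene is intact and search for both a secretion signal peptide and a fucosyllactose transporter with its binding protein. Either makes another medium worth trying, without guaranteeing growth. An internal enzyme with no transporter, as in some Bifidobacterium breve strains, never meets the sugar, so accept that negative for pure culture.

**Decision.** Rank the ingredients after the retests, and give 2′-FL no credit for excluding any C. perfringens strain that uses it in YC.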